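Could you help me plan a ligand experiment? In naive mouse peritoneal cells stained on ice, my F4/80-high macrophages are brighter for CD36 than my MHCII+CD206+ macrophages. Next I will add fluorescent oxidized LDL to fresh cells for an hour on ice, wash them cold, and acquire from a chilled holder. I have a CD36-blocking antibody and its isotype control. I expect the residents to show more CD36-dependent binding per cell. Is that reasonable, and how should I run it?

Yes, that is the sensible prediction. Cold CD36 staining misleads when it is used to rank fatty acid uptake by warm cells. MHCII-high macrophages gain surface CD36 within 20 minutes at 37 °C, and the dimmer MHCII+CD206+ subset takes up more BODIPY C16. Your ligand goes on cells held on ice, where membrane traffic is largely stopped. It meets the same surface receptor pool that your antibody measured, so a standard binding assay will do.

1. Collect lavage into cold buffer, keeping each mouse separate. Count the cells and dispense equal numbers into chilled tubes.

2. Prepare four tubes per mouse: no ligand, ligand alone, ligand with isotype control, and ligand with CD36 blocker. Reserve a fifth for CD36 staining, since the detection antibody could compete with the ligand or blocker.

3. Apply Fc block, then preincubate the appropriate tubes on ice with blocker or isotype at matched concentrations.

4. Add oxidized LDL at a concentration chosen by titration, and leave the tubes for your planned hour on ice in the dark.

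5. Wash twice in cold buffer. Stain on ice for viability, CD11b, F4/80, MHCII and CD206, wash again, and acquire promptly with single-color controls.

6. Gate live singlets and record the median ligand fluorescence for each subset. Use its own no-ligand tube to confirm that the signal exceeds autofluorescence, and check that the isotype leaves binding unchanged.

7. Calculate CD36-dependent binding as the median with isotype minus the median with blocker. This subtraction matters most, because other scavenger receptors also bind oxidized LDL.

8. Compare the two subsets as pairs within each mouse, and report the difference with its confidence interval.

If the residents show more blockable signal, take it at face value and report greater CD36-dependent surface binding per cell.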